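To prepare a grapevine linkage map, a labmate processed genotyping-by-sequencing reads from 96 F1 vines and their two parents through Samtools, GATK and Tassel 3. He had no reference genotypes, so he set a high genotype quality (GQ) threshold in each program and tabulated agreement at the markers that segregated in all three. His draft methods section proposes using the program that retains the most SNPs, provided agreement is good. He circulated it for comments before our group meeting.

Sort all the sites from each caller into Mendelian classes, and count errors separately in each class. Agreement at shared markers says nothing about monomorphic sites, where a few false heterozygotes are enough to create a SNP. High GQ does not prevent this, so the longest SNP list may simply contain the most artifacts.

Begin by discarding unrelated and poorly sequenced vines, repeats, and sites fixed for the alternative allele. Retain sites with a call rate of roughly 80% or better after GQ filtering. Where n vines are called, observed heterozygosity is Ho = heterozygotes/n, and minor allele frequency is MAF = minor allele copies/(2n). Assign classes from these values, since a parent may be miscalled or missing.

The most revealing class has Ho below 0.2 and represents AA×AA. Score any call with the minor allele there as an error. Sites with Ho from 0.2 to 0.8 are mappable. Those with MAF up to 0.37 are AA×Aa, where you score minor-allele homozygotes and inconsistent parents. Those above 0.37 are Aa×Aa, where you score homozygous parents. Sites with Ho above 0.8 are AA×aa, where you score homozygous progeny and heterozygous parents.

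Next, sweep the GQ threshold, because each program scales it differently. Draw separate curves of monomorphic-site errors and mappable-site errors against mappable calls, and a third of AA×aa errors against AA×aa calls. Select the program and threshold by errors at the same yield. Spurious SNP counts can differ by an order of magnitude or more, but evidence on particular callers is sparse and dated, so let these curves decide.

Verify that Ho groups around 0, 0.5 and 1 and that mappable MAF peaks around 0.25 and 0.5. Build the map from sites with consistent parents and Ho of about 0.4–0.6, widening that range if few vines remain, and check linkage groups against chromosomes. The draft should acknowledge that false heterozygotes in progeny at mappable sites escape this test.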